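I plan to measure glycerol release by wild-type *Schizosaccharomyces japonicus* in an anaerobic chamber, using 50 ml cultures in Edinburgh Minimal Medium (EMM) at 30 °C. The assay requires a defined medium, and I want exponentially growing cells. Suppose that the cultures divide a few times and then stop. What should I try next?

Most people would suspect sterol starvation, but your wild type substitutes hopanoids and needs no ergosterol.

Look instead at your reliance on a recipe whose success varies with who runs it. When nobody knows which difference between setups matters, copying the most visible one may fix nothing. Anaerobic EMM can support roughly aerobic rates at 37 °C, while failure has been reported, without data, from a setup usually run at 30 °C. Temperature is untested as the cause, so you could lose weeks assuming that warmth is the cure.

First pilot EMM and yeast extract with supplements (YES) at your temperature, with and without oxygen. Start anaerobic flasks from anaerobic precultures in matching medium. If only anaerobic EMM fails, move to the tested defined alternative: yeast nitrogen base without amino acids, with 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Keep those supplements even for your wild type.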